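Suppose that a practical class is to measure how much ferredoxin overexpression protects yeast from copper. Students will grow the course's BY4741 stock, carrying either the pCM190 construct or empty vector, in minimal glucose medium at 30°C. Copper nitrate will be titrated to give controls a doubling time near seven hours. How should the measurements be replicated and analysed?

The exercise looks for a benefit of extra protein in a single background. Such benefits can disappear when the host has no use for more, and ferredoxin does fail to protect the robust strain W303, probably because its mitochondria have capacity to spare. That masking, however, is seen in cells with working Hap1, a regulator of respiratory genes. BY4741 is already defective in Hap1, retains its antioxidant defences, and shows rescue with this very protein and metal. No second strain or further weakening is needed.

Proceed with the ordinary design. Dilute exponential cultures to OD600 0.1 without doxycycline, and follow both transformants with and without copper in at least three independent experiments. Calculate each growth rate as ln(2) divided by doubling time, and compare construct with empty vector, counting each experiment as one replicate.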